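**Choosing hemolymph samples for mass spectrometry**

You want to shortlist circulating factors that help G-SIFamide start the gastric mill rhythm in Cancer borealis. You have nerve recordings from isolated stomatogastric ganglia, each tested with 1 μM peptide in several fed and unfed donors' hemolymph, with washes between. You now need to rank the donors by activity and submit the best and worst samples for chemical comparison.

Each recording reflects both the sample and the ganglion's history. The first application of peptide in hemolymph suppresses later gastric mill activation for hours, despite washing. Pyloric acceleration persists, so the preparation seems recovered. Ranking all the responses therefore favors whichever donors were tested first.

1. Keep only each ganglion's first peptide-in-hemolymph response. Drop that too if 10 μM peptide in saline preceded it. Earlier 1 μM in saline is acceptable.
2. Skip the opening minute and classify four 200-second segments as rhythmic, irregular, or nonrhythmic. Look for inferior cardiac (IC) bursts of at least one second, pyloric interruptions, and coordinated gastric neuron firing. Strict lateral gastric/dorsal gastric alternation is unnecessary.
3. Calculate one rhythmic fraction and one long IC burst count per ganglion.
4. Mark donors tested only later as unmeasured. Assay them on fresh, randomly assigned ganglia, one 15-minute exposure apiece.

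Replicate before choosing samples, because a single ganglion cannot separate donor activity from its own responsiveness. Do not substitute feeding state for the assay, since evidence that fed hemolymph works better is limited.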